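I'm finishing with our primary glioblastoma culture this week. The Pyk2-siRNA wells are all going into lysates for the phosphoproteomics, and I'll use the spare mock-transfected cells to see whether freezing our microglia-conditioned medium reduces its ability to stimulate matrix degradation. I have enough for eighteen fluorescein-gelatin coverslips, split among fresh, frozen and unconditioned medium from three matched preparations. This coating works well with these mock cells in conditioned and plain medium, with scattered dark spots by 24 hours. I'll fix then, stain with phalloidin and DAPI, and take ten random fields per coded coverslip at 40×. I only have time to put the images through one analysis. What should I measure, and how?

Start with what the coverslip records. A dark spot is permanent, so the image at 24 hours holds a whole day's digestion, while phalloidin and DAPI show only where the cells were at fixation.

That matters because glioblastoma cells move. At perhaps ten micrometres an hour, a cell can leave its early spots several body widths behind. Counting only spots beneath cells, or those overlapping actin puncta, would penalise whichever medium encourages migration. A 40× field is a few hundred micrometres across, so some cells will cross its edges, but arrivals and departures should roughly balance over ten random fields.

Could growth mislead us? With a doubling time of two or three days, numbers rise by about a quarter to two fifths in a day, and the difference between media should be smaller still. Dividing by nuclei handles most of that, along with uneven attachment. Dividing by phalloidin area is less safe, since conditioned medium could change spreading enough to mimic a change in digestion.

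Exhausting the gelatin would hide differences, but your spots are scattered, so there is room for more degradation. Soluble proteases in the medium should cause diffuse dimming, if anything, and the coating already behaves well in both media. Transfection stress is shared by every group. None of these calls for a different assay.

Finally, your 180 images come from only three preparations. Extra fields sharpen each estimate, but they do not add independent tests of freezing.

I would measure total degraded area per nucleus, including spots outside cell outlines. Use one thresholding rule relative to nearby intact gelatin, checking its outlines on a few coded images before locking it. For each coverslip, divide the summed dark area by the summed nuclei, then average the duplicates. Report frozen minus fresh for each preparation, beside the stimulation of fresh over unconditioned medium, since there must be stimulation for freezing to reduce. I am confident this is the right measurement, although three preparations will probably reveal only a large loss, and a small difference would not show that freezing is harmless.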